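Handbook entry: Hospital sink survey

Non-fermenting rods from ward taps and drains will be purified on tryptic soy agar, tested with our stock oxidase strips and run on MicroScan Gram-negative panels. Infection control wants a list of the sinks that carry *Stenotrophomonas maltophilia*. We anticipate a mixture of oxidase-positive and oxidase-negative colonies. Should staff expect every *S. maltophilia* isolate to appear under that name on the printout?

Retest with two oxidase products whenever a positive entry decides between *S. maltophilia* and another non-fermenter. Isolates entered as positive can print under the wrong name, so copying the printout could leave colonized sinks off the list. This is known for sheep blood agar cultures identified with LabPro 4.43, where some isolates read positive with OxiSticks and negative on a later Bactident test, probably because the products differ. With our agar and strips, it is a risk to check by these steps.

1. Pick out the oxidase-positive isolates that could be *S. maltophilia*. Those already reading negative need no second product, since the problem requires a positive entry.
2. Generate two biotypes from each panel, changing only oxidase, and search both in LabPro or the Biotype Lookup Tool. The entry is part of the code, so this reveals which names depend on it. It does not reveal the correct entry.
3. Where the name changes, prepare one fresh culture and test it with the stock strip and a second product, such as Bactident, side by side. Using only the second product on a later day would confuse a kit difference with a change in culture or technique.
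4. Run positive and negative controls, and read blind at each product's stated time. This keeps expectation and late color out of the result.
5. If both tests are negative, adopt the oxidase-negative biotype and regard 85% or higher as high probability. Such a pair points to the original test's conditions.
6. If just one is negative, mark that biotype's name provisional and confirm it by another method, because a high score can accompany a wrong name. A split that recurs points to the product or lot.
7. If both are positive, also obtain an independent identification. The reaction may be real, or the culture may be affecting both tests.
8. Log both readings, never selecting an entry to get the expected organism, and compile the sink list from the resolved names.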